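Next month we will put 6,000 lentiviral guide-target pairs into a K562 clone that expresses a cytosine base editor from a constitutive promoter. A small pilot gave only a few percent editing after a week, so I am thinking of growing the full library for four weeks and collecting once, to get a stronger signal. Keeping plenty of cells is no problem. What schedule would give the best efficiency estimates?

Put your main harvests on days 10, 14 and 17. From about three weeks, measured editing can decline and replicates can drift apart. The edits remain, but cells with little editor activity may outgrow the edited ones, and extra cells cannot prevent that. Editor toxicity is a plausible cause, though unproven.

Run two independent infections at about 800 cells per construct, or 4.8 million infected cells each. Since the suggested timing has limited support, test it in your clone by also collecting days 3, 6, 21 and 27.

Using guides with at least 100 reads in every compared sample, plot mean C-to-T editing at protospacer positions 4–8. Correlate the replicates at each position, and correlate the days. Choose consecutive harvests that are near the maximum and agree well, dropping later ones once editing or agreement falls.

Within each infection, divide summed edited reads by summed total reads over those harvests, per guide and position. Check correlation and mean squared differences before merging. Finally, divide by each guide's correctly paired fraction, measured by sequencing guides and targets together in an early sample.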